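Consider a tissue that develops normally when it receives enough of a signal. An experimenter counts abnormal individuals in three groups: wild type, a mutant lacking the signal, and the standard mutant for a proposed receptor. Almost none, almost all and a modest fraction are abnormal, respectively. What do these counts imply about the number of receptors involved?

In a simple model, output is S = aR + B, where R is the candidate's functional protein level, a is its effectiveness and B is input through other receptors. Defects appear below a threshold that varies among individuals. Removing the signal eliminates both terms.

A mostly normal receptor mutant shows only that aR + B usually exceeds the threshold. Leftover protein explains this as well as another receptor does.

Therefore, set R to zero: delete the coding region, verify protein loss and rescore alongside the original groups. Pursue B only if this null remains milder than signal loss.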